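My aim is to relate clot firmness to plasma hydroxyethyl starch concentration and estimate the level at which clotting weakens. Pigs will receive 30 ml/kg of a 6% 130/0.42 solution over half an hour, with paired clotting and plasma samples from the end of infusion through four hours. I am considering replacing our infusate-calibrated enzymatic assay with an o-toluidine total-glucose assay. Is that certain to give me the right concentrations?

Make the switch for all samples, starting with the one at the end of infusion. But no, it is not certain. The assays match on undegraded starch at the calibrator's concentration, while o-toluidine's advantage after infusion is deduced from its ability to detect substituted glucose. Nonlinearity or interference could still distort it.

Without the switch, your concentrations can come out about a fifth below total-glucose values from the very first draw, likely because the remaining starch is already more substituted. You would risk concluding that clotting weakens at a lower concentration than it really does.

For each hydrolysate, boil 0.5 ml in 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, then cool and take the absorbance at 405 nm. Test both assays on pre-dose plasma and on immediately processed cold spikes spanning your range. Those are your agreement controls, a job no post-infusion sample can do. Correct any high blank or disagreement between spikes, and then fit clot firmness against the concentrations obtained from total glucose.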